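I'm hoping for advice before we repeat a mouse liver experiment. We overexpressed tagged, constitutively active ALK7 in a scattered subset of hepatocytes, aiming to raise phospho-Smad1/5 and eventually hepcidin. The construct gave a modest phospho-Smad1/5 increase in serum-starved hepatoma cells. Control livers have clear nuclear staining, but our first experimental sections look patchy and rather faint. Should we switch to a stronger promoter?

Hold off, because stronger expression could make the sections fainter. Hepatocytes already receive BMP signals, partly through ACVR2A, a type II receptor that ALK7 also uses. Your construct could be monopolizing it while contributing little phospho-Smad1/5, since ALK7 prefers Smad2 and Smad3. Starved cells would show the small contribution and hide the large cost. Estimate those effects separately.

First, co-stain for the tag and compare positive cells with negative neighbors in the same lobular zone. Faint tagged nuclei beside normal ones indicate suppression. If everything is faint, check the staining. Use ALK3 knockdown to see what real loss looks like.

Next comes the most informative experiment. Compare empty vector, ALK7 alone, ACVR2A alone and both together, keeping ALK7 expression matched. If the partner is limiting, supplying it should bring the signal back, possibly above normal.

Extra ACVR2A might also increase ALK7's own output, so treat rescue as support for titration rather than proof. Repeat it with the BMP type I receptors knocked down. Signal that persists probably comes from ALK7.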